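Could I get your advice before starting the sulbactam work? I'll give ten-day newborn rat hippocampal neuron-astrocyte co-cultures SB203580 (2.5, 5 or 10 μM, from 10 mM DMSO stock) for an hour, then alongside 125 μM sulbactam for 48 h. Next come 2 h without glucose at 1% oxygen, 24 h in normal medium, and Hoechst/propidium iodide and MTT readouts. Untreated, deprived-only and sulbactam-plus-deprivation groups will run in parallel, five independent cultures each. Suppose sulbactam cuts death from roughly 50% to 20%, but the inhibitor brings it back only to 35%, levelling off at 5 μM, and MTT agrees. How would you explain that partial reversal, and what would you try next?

I'd first consider the solvent, since only the inhibitor groups receive DMSO. Your doses give 0.025%, 0.05% and 0.1%, which these cultures generally tolerate. Death also stays flat while DMSO doubles, so solvent stress is a poor explanation for 15 extra points.

More important is what SB203580 does independently of sulbactam. Astrocytic p38 plausibly helps sulbactam raise the glutamate transporter GLT-1, but p38 also promotes inflammatory signalling and neuronal death. If inhibitor pretreatment alone lowered death to 35%, your apparent half reversal would actually be complete loss of sulbactam's benefit. Removing this reversible inhibitor before deprivation makes so large an effect less likely, although changes from 49 hours of exposure could persist.

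My working explanation would be that p38α/β signalling carries part of the protection, with the remainder insensitive to SB203580. The plateau fits saturation of the inhibitor's effect, so higher doses would mostly add off-target activity. Next, I'd run the inhibitor without sulbactam, with and without deprivation, matching DMSO throughout. Deprived cultures staying near 50% would support partial dependence, whereas about 35% would suggest complete blockade. I'd then confirm inhibition through MK2 or HSP27 phosphorylation, measure GLT-1, and test whether dihydrokainate removes the remaining protection.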